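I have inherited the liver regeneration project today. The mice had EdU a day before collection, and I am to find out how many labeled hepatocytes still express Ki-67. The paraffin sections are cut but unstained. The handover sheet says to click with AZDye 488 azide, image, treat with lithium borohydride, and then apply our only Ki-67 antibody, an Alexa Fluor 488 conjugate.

I need to reverse that order. The antibody's dye bleaches, but the clicked dye stays bright through repeated borohydride treatments, so labeled hepatocytes would look Ki-67-positive regardless of their state. I will image Ki-67 first, bleach with 1 mg/mL lithium borohydride for 15 minutes, verify that the nuclei are dark, and then click, which still works after bleaching. From then on, green belongs to EdU. The persistence has only been described qualitatively, so I will also bleach and reimage a spare clicked section to see how much remains.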